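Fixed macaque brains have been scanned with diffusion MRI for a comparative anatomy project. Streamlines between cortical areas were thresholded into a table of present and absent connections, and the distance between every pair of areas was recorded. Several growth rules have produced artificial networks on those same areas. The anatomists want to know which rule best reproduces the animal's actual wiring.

One would normally choose the lowest max(KS), the largest cumulative distribution gap over degree, clustering, betweenness and edge length, but this mostly rewards local structure. The reason follows from how the connections arise.

Nearby areas connect often, so they share neighbors, and their short edges close many triangles. Replace a short edge with an absent one of equal length, and triangles tend to break, shifting the clustering distribution. A long edge closes fewer triangles, so its replacement shifts clustering less. Neither swap changes the length distribution. Yet long edges often meet at hubs, and moving them reassigns hub status, which unlabeled distributions can conceal.

The missing measure must therefore retain node identity and separate lengths. For empirical edges E and generated edges G within one length band, calculate recovery as |E ∩ G|/|E| and the false fraction as 1 − |E ∩ G|/|G|. Compare rules on the long band and on degree rank correlation.

The supporting evidence is human, so rescale the 30 and 90 mm cutoffs and test the asymmetry by rewiring the macaque network shortest-first and longest-first.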